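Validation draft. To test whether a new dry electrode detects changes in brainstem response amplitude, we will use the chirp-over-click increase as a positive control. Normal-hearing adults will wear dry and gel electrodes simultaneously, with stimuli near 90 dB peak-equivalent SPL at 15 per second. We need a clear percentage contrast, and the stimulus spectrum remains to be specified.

Comments. Variation between sessions might seem the main threat, but simultaneous recording removes it.

This control assumes that synchronizing sources can only increase their sum. Where sources share input, however, the schedule that aligns them can also spread out each one's excitation and weaken it.

Intense low frequencies are shared by apex and base. A bass-heavy design could leave so little contrast that the validation proves nothing.

At this level chirps reduce basal contributions, probably by separating on- and off-frequency drive. Pink weighting aggravates this and brings no additional percentage apical gain, so it gives less benefit than white even for wave V.

1. Specify white clicks and standard chirps, matched in magnitude spectrum and energy.
2. Make wave V the endpoint, since wave I relies more on the base and gains less.
3. Confirm the increase on the gel channel, then judge the dry electrode against that measured value.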